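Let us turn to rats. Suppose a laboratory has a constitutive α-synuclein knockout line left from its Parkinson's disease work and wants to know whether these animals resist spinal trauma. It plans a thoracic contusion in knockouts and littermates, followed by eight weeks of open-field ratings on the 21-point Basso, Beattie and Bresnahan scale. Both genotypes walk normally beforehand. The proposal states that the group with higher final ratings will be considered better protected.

That rule assumes that both groups can use their surviving tissue equally well. In mice, this deletion can cost about two points on the nine-point mouse scale despite better axon sparing and ordinary activity. Injury probably increases reliance on descending dopamine and uncovers a hidden weakness. The mouse evidence is limited, and whether rats behave similarly needs checking.

So build in a test of drive. Pilot the direct D1/D5 agonist SKF-81297 across 0.1 to 2 mg/kg intraperitoneally, since the mouse dose of 1 mg/kg may not transfer. On days 7 and 14, rate both genotypes, inject drug or randomized vehicle, and rate them again 15 minutes later with the same blinded observers. Take each rat's change and test the genotype-by-treatment interaction. Also measure ten minutes of activity with and without drug.

A passing improvement in knockouts alone, with activity unchanged, points to circuits that are present but underdriven. Equal gains suggest general facilitation, and no gain settles nothing. Keep the recovery curve drug-free, and let axon and neuron counts decide which group was protected.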